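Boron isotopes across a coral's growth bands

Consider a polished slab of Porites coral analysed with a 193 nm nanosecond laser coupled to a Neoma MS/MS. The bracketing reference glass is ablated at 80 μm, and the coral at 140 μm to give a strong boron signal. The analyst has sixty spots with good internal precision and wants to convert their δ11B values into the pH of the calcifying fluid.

Most analysts would normalise to the glass and, if worried about plasma loading, assume the coral reads low. On this instrument, however, a sample beam wider than the standard's raises δ11B, opposite to the fall on older spectrometers, so pH would be overestimated. Remeasure coral and glass at one diameter, such as 80 μm, with identical fluence, repetition rate and mode. Keep the diameters equal even if the coral ablates faster. Evidence for the rise is limited, so check it locally by varying the beam on a homogeneous carbonate.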